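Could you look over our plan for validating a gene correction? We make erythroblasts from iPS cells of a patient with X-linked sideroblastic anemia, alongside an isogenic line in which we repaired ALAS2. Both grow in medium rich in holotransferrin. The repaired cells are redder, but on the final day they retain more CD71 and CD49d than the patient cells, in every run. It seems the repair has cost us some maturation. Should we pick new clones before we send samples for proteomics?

The cells with the lower markers are also the ones short of heme and supplied with plenty of iron. Such cells can lose both CD71 and CD49d while being less mature, so your repaired line may actually be ahead. Two markers agreeing in every run cannot resolve this, because a single metabolic defect may bias both. Keep your clones and proceed as follows.

First, rank the lines by morphology, which matters most. Have someone unaware of genotype classify May-Grünwald-Giemsa cytospins into proerythroblast, basophilic, polychromatic and orthochromatic stages. Ask them to favor chromatin condensation and cell diameter over color, which poor hemoglobinization distorts.

Second, establish whether the patient cells load iron. Grow both lines with and without an extra source, such as 100 µM sodium ferrous citrate, then use a labile iron probe and Prussian blue. Count a ring when at least five granules span a third or more of the nuclear rim. Normal transferrin receptor mRNA would not exclude loading.

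Third, differentiate patient cells with 1 mM 5-aminolevulinic acid, the product of ALAS2, and score new slides. A gain in heme and late forms, with a loss of rings, would indicate that heme shortage was holding them back. Hemoglobin alone is insufficient, since the mutation reduces it whatever the stage.

Fourth, if the patient cells are behind, collect repaired cells on several earlier days. Submit a harvest that looks no more mature than the patient sample, with no CD71 or CD49d sorting. Protein deficits that remain are then hard to attribute to delay alone. Any follow-up assay needs that comparison too.

Present slides and flow together, including any conflict, and make no claim about speed without serial samples. The reversal rests on limited work in one immortalized line, with iron only a suspected cause. Slides are also fallible, which is why I would include the rescue.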